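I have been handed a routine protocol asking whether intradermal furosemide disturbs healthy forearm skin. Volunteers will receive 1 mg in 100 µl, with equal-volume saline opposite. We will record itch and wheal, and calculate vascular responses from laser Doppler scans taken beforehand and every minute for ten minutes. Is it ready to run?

Seeing itch and wheal on the form makes me pause. Each needs something beyond widened vessels, so using them to decide which sites had reacted could hide real responses. Without either sign, saline can produce about 3 cm² of flare, and this dose can double it. In a later challenge experiment, that excess could pass for sensitisation.

But that mistake requires blood flow to be inferred from symptoms. Here it is imaged at every site, with a baseline and a paired injected control, so an unfelt flare will register anyway.

Findings differ between laboratories, and this protocol already checks what happens in ours. I will run it as written and analyse drug minus saline within each volunteer.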